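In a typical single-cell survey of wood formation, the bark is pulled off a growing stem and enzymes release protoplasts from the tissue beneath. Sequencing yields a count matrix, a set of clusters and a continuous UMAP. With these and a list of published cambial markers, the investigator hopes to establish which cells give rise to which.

The procedure follows from how the sample forms.

First, most cambial initials depart with the bark, so the cells richest in WOX4, PXY and PIN1 need not be progenitors. Second, ray parenchyma can express these genes. Rooting at their peak can therefore run the ray lineage backward. Third, rays pass through the youngest xylem, so hybridization near the cambium can appear to validate the mistake.

It follows that the endpoints must be fixed first, using cells recognized by anatomy. Laser-microdissect fibers from transverse sections, pitted vessels from tangential sections, and rays from the center of tangential sections, where they do not overlap fibers. Sequence three replicates of each.

Correlate every cluster with each reference over the whole transcriptome. Also count genes upregulated in both, using adjusted P below 0.05 and at least twofold enrichment. Accept identities supported by both measures, then trace their genes backward to separate ray and fusiform origins, which remain hypothetical without lineage tracing.

The premises rest on poplar, and findings elsewhere are mixed. Test your marker-rich cluster for the photosynthesis genes expected of rays.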